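A fungal geneticist would assume that a permanently active silencing construct, having suppressed several related genes in culture, suppresses them inside the host plant too. I read today that some targets can escape there, possibly because the genes regulate one another. The family then looks dispensable while part of it is still working.

The mouse line TgHoxa3-Cre sets a similar trap. It supposedly marks hindbrain segments five and six, but omits the back of six, so neurons born there get assigned another origin. Both tools are credited with a reach that nobody has verified where it counts.

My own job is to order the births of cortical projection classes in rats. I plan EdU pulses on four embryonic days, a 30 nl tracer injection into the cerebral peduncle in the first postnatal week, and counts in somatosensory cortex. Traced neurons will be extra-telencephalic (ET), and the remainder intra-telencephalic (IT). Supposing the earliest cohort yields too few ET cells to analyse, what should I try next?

More litters would only repeat any gap in coverage. My injection is the tool taken on trust, and the earliest neurons could be the escaping genes or the omitted strip of hindbrain. If so, I would be booking them as IT and dating that class too early.

In mice, small peduncle injections mainly label neurons born on embryonic day 13.5. They miss those born a day earlier, which also lack callosal label, so classification by exclusion can reverse the apparent birth order. In rats this is only a suspicion.

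I'll test it by identifying IT neurons positively, saturating the corpus callosum with 0.5% fluorescent cholera toxin B before transient axons are pruned. The mouse schedule, injection on postnatal day 5 and analysis of the opposite hemisphere on day 10, needs piloting in rats, as do volume and coordinates. I'll require most upper-layer neurons to fill, add a second colour subcortically, and report early neurons that take neither as unassigned.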